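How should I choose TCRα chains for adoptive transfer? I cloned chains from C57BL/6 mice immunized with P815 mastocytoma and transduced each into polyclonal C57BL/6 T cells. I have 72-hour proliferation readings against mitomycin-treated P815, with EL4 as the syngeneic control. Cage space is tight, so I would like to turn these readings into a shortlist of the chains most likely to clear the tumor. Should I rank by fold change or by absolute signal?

Your only allogeneic stimulator is the tumor itself. T cells can kill a tumor without measurably proliferating against it, so either ranking could lose about half your killers. Repeat the screen against P815 and, in parallel, mitomycin-treated DBA/2 splenocytes, which share its MHC haplotype, using C57BL/6 splenocytes as their control. Advance chains passing either assay. Transfer those that kill P815 significantly better than control T cells do while sparing EL4. The size of the loss rests on thin evidence, so check how many of your killers passed only against splenocytes.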